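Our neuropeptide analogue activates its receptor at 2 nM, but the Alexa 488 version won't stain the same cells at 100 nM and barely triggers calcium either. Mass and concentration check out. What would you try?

I'd move the dye. Losing both staining and signalling suggests that bulky, negatively charged Alexa 488 is disrupting binding.

- Label away from the activating end, using a single added cysteine or azide. Many amidated neuropeptides need their C-terminus intact, whereas opioids need their N-terminus.
- If the site should already be tolerant, add a short PEG spacer or try neutral BODIPY FL, although it is stickier.

First, run calcium curves up to 10 µM alongside the parent to measure the loss. A version acetylated at the labelling site will distinguish a blocked essential group from dye interference.

Once potency returns, stain at 10 to 100 nM at 4 °C to limit internalisation, with excess parent as the specificity control. If no position works, use an antibody against an epitope-tagged receptor.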